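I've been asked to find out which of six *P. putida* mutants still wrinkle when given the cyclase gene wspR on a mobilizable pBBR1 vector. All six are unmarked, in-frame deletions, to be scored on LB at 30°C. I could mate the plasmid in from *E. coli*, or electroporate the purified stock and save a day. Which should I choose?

Polar effects would normally be my first worry, but in-frame deletions make them unlikely.

What bothers me more is that I select for one gene and depend on another. Anything that disables the cargo and spares the marker gives a convincing negative. Here that would be a resistant, smooth colony, and I'd blame the deletion for a broken wspR.

I recall that pBBR1 plasmids with a different cyclase, rup4959, reportedly rearranged when electroporated into this species, but not when conjugated. With one insert and no known mechanism, I can only suspect the same of mine. Still, a day is cheap.

I'll use triparental mating with a pRK600 helper, overnight on a filter, and remove the *E. coli* with 100 µg/mL nitrofurantoin while selecting for the plasmid. I'll score at least 50 exconjugants per strain at 48 hours. From any smooth strain I'll recover and sequence the plasmid, then cure, remate and score another 50 before complementing the deletion.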